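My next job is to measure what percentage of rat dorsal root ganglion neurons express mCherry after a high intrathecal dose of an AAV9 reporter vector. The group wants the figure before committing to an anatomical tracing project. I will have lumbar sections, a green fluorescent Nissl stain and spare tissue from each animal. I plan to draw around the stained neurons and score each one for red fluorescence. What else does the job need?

I need to know whether my outlines catch the brightest cells. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely green neurons lack Nissl staining, and some neurons are replaced by satellite glial nodules. Whether this extends to rats or mCherry isn't established, so I'll look. Any red neuron I fail to outline lowers my percentage without my noticing.

I'll outline on Nissl as planned, then image the highest-expressing ganglia with mCherry below saturation. With R red neurons among N outlines, and M red, Nissl-negative neurons with visible nuclei outside them, I'll compare R/N with (R + M)/(N + M).

If the difference wouldn't alter the tracing decision, the ordinary count will do. Otherwise I'll try the search on every sample and give both figures, since this unvalidated correction recovers only red cells and could overshoot.

No channel shows neurons that are gone, so the spare tissue goes for hematoxylin and eosin, scored blind for mononuclear infiltrates and nodules. If there are lesions, I'll write "percentage of surviving neurons".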